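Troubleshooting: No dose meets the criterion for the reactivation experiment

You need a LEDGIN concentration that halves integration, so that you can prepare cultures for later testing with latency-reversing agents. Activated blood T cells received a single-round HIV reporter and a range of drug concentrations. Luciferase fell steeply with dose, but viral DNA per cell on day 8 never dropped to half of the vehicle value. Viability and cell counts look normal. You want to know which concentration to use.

Likely cause: The day 8 harvest may be hiding inhibition. Reporter-expressing cells appear to be outgrown in dividing primary cultures, whereas cells with silent proviruses persist. The vehicle reference thus shrinks over time, and a drug that also silences can show a flat or reversed curve. Healthy cell counts do not rule this out. Raising the dose to meet your criterion could overshoot badly.

Remedy: Choose the concentration from an earlier harvest.

1. Set up vehicle, the LEDGIN series and a raltegravir series at matched multiples of their IC50 values.
2. Sample around day 3. Measure integrated copies per cell by nested Alu-LTR qPCR against a single-copy gene, because total DNA qPCR and imaging also detect unintegrated DNA. Measure luciferase per unit protein in the same harvest.
3. Divide each day 3 copy number by the vehicle value, fit the curve, and take the concentration giving 0.5.
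4. Divide vehicle-normalized luciferase by that same copy ratio to estimate relative expression per provirus.
5. Repeat Alu-LTR qPCR on the same cultures around day 7. For each dose, retention R is day 7 copies per cell divided by day 3 copies per cell.
6. Calculate R(dose)/R(vehicle), the factor by which waiting inflates apparent residual integration. If it climbs with dose, late counts represent persisting proviruses, and your reactivation readout will describe only those survivors. If it stays near 1, late sampling is acceptable.

Confirmation: Late DNA that falls with raltegravir but not with the LEDGIN favors selection over leftover unintegrated DNA. Raltegravir represents reduced integration alone, although high doses can also leave stable, poorly expressed proviruses. Simply retesting day 8 DNA by Alu-LTR cannot remove the bias.

Limits: Outgrowth is an inference from few donors, so check retention in your own cells. Add neighboring days if the concentration must be precise, because selection may begin by day 3. Retargeting could change Alu-LTR efficiency, but this should largely cancel in retention.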